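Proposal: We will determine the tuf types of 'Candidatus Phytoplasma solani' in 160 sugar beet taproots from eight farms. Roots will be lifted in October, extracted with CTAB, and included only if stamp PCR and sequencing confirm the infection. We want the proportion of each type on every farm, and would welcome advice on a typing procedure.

Review: The obvious concern is that rubbery or wilted roots may have some other disease, but your entry requirement disposes of that.

I am more interested in the handover from one test, which finds the infection, to another, which classifies it. Passing the first does not guarantee an answer from the second. Confirmed cases can drop out, and those that remain can be sorted only as finely as the readout allows.

Here the customary second test is nested PCR with Tuf1f/Tuf1r and fTufAy/rTufAy, followed by HpaII digestion. Your twenty or so roots per farm could shrink to about eleven, with no assurance that these represent the rest. HpaII would also count any tuf-d as tuf-b, inflating that type's share.

Please write in that the standard PCR can miss nearly half of stamp-positive beet taproots, for reasons unknown, and order a second primer system now. Whenever the 940 bp band is absent or very weak, amplify the original extract with fusAF1/tufBR1, then run a semi-nested round with fusAF2/tufBR1. This should recover most failures, although the evidence comes from one region. Digest every product in two separate reactions, with HpaII at 37°C and TaiI at 65°C, since the latter reveals tuf-d. Resolve them on 8% polyacrylamide beside tuf-a, tuf-b and tuf-d references amplified with the same primers as the sample.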